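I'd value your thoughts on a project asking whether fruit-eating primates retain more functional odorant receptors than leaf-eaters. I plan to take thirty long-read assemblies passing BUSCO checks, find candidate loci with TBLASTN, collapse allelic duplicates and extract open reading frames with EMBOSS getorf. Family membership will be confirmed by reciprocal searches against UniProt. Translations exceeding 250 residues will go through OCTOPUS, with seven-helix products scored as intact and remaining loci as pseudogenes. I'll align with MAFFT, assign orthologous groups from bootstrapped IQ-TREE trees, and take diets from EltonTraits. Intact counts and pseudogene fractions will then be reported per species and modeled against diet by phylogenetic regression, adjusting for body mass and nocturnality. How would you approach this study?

We can test the pipeline by following one working receptor through it. Its gene probably sits in a tandem cluster, which BUSCO says little about, but long reads should usually resolve such regions. Its coding sequence lies in one exon, so getorf is suitable. Collapsing alleles could merge recent paralogs, though that should affect relatively few loci. At roughly 310 residues, our receptor clears the length filter, and the reciprocal search confirms its family.

Then it meets OCTOPUS. In a real membrane, its helices pack against one another, sheltering polar residues involved in ligand binding and activation. Some segments, particularly the seventh, are only weakly hydrophobic and rely on their neighbors to stay in place. A topology predictor can miss one, merge two, or count a hydrophobic stretch of the long second extracellular loop as an extra, though results on how often this happens differ between labs and receptor sets. Our working receptor comes back with six or eight helices and is recorded as a pseudogene without carrying any disabling mutation.

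Each such error both lowers the intact count and raises the pseudogene fraction. We cannot assume it cancels across species, because related receptors will tend to be miscalled together, and subfamilies expand unevenly among lineages. Phylogenetic regression handles shared ancestry, and your covariates are sensible, but neither repairs the per-species numbers. The error could blur a dietary association or create one.

I would keep the study and change the definition of intact. Using the MAFFT alignments with curated functional receptors, we would require a complete reading frame without premature stops, frameshifts or substantial deletions in conserved regions, including the seven aligned membrane segments. The OCTOPUS count would become an annotation only. I am fairly confident that the current rule risks inflating pseudogene fractions, though I cannot say how far it would move the diet result.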